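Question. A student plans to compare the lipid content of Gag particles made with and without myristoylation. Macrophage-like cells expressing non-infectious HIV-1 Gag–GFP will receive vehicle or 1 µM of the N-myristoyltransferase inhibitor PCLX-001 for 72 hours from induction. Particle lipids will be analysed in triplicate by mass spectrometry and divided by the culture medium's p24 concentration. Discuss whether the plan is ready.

Model answer. The denominator is an overall amount assumed to represent a single form of the material. If other forms contribute, that form is overestimated, especially when scarce. Likewise, a histone powder traditionally called H3 can be mostly other histones, so its weight exaggerates its H3 content.

Here, p24 assays register free antigen as well as particles. An inflated denominator would make treated samples seem to contain lipid-poor particles, even if they contained none.

The plan is not ready. This treatment can increase medium p24 roughly threefold while abolishing detectable particle release, probably because unassembled Gag leaves the cells as soluble protein. The student should first clear the medium (3,000 g, 10 minutes), pellet it through 20% sucrose (120,000 g, one hour, 4°C) and blot equal fractions for Gag. Lipids should be normalised to pelleted Gag only. Where that band is absent, any lipid recovered cannot be assigned to Gag particles.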